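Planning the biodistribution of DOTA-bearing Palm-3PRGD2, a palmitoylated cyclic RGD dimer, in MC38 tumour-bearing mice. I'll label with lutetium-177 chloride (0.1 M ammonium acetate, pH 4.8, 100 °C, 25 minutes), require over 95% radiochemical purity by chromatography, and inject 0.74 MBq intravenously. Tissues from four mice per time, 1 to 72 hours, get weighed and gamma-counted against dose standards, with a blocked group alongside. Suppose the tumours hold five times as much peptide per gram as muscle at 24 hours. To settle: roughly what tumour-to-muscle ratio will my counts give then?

A gamma counter measures lutetium-177 whatever it is attached to. If the ratio came out wrong despite good purity, standards and blocking, the unseen step would be a change after injection, with the metal leaving the chelator or the peptide being cleaved.

Metal release would have to be substantial to matter. Lutetium-DOTA formed at 100 °C is extremely inert over 24 hours in vivo, and any free lutetium, including the small amount injected, goes mainly to bone and liver. It should contribute little to tumour or to muscle dissected free of bone.

Cleavage is also unlikely to dominate. Cyclic RGD units resist proteases, albumin binding through the palmitoyl group adds protection, and small circulating fragments clear through the kidneys. Some labelled catabolites can remain in cells after internalisation, but they mark peptide that was delivered there. Even doubling the ratio would require about half the tumour counts to be such extra material, with none in muscle, and nothing here suggests that.

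The counts should therefore give a tumour-to-muscle ratio of about 5 at 24 hours, once expressed per gram and corrected for background and decay. The dose standards and counting efficiency cancel in the ratio.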